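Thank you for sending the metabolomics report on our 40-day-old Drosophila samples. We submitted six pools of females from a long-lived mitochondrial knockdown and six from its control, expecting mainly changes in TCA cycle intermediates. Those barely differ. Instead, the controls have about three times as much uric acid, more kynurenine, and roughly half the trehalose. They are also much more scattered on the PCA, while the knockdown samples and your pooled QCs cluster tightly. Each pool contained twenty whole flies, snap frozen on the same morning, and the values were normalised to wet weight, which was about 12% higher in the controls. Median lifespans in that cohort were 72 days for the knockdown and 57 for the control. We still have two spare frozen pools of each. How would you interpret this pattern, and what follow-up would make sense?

My best reading is that the control pools contain some flies in terminal decline. At day 40 they have reached 70% of their median lifespan, against 56% for the knockdown. High uric acid and extra weight suggest failing Malpighian tubules with fluid retention, while low trehalose fits depleted reserves. Varying numbers of sick flies per pool would explain the scatter, which the tight QCs show is unlikely to be analytical.

That could be ordinary ageing, but at 25°C, 72 days is normal and 57 rather short. An unnoticed control infection, such as Nora virus, could make the knockdown merely look long-lived.

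Wet weight normalisation would lower control values by only about 11%, so it cannot explain these changes. Retained eggs could also add weight, and do check that eye colour markers match, since white and related genes affect kynurenine and purine handling. Unchanged TCA levels do not exclude altered flux, which needs carbon-13 tracing.

First, check whether the heaviest control pools have the most uric acid and least trehalose. Then weigh, freeze-dry and reweigh one spare pool of each for a rough water content. Split the others between RT-qPCR for Nora, A and C viruses and single-fly uric acid assays, where a few extreme controls would support a sick subset and a uniform shift would suggest a general difference. If either carries virus, bleach embryos from all parent stocks, rear on fresh food, retest and repeat the lifespans before more metabolomics.

For the next cohort, sample at day 10, day 40 and a matched fraction of lifespan (about day 50 for the knockdown), separating bloated flies and normalising to protein. Differences that appear young or survive this matching are your best candidates for direct knockdown effects.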